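Anyone mapping the silencing complex HUSH would expect its component MPP8 to show where it sits. From my reading, though, MPP8 also binds the genome without HUSH, and after a perturbation can accumulate at sites that the complex is leaving.

Heart researchers have similar trouble with smooth muscle actin. It signals fibroblast activation in mammals, but in surgically injured zebrafish it misses activated fibroblasts and can stain cells lacking a fibroblast reporter. In each case, sign and subject part company under new conditions.

Now to my own job.

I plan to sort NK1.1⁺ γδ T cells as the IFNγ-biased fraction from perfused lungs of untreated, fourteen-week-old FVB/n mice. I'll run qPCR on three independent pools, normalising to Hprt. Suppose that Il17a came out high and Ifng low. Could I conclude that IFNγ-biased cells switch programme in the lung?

My only evidence of their original identity would be an inherited marker, which might have different owners here. NK1.1 is my MPP8, and FVB/n my zebrafish. I'd probably be measuring ordinary IL-17-biased Vγ6⁺ cells and calling them converts.

So I couldn't claim a switch. NK1.1 goes with CD27⁺, IFNγ-biased cells in C57BL/6J, but in FVB/n it is higher on CD27⁻ cells, particularly lung Vγ6⁺ cells. I'll sort CD27⁺ cells with no NK1.1 requirement, run CD27⁻ cells alongside, and check for CD3-bright, PD-1-high contaminants before interpreting any Il17a signal.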